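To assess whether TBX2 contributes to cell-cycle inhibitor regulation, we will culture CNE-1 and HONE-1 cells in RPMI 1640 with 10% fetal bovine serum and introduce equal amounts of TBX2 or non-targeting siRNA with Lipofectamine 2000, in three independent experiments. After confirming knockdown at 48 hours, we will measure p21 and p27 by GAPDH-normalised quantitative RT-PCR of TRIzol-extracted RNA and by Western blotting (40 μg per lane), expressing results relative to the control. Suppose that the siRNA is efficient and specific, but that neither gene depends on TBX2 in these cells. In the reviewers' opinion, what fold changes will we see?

Let's follow p21 and p27 from the cell to the final ratio, looking for anything that treats the two arms differently.

We start with transcription. Lipofectamine and introduced RNA can stress cells, and p21 in particular responds to stress, so its level could rise above that in untouched cultures. Our denominator, however, is cells given the same lipid and the same amount of non-targeting RNA. If stress doubles p21 in both, we still get a ratio of one. A false effect would need one duplex to be appreciably more stressful than the other, and with a specific siRNA and an ordinary control, we have little reason to expect that.

Next, the message is translated or degraded, and the protein accumulates or is destroyed. Here p27 is sensitive to crowding and serum withdrawal. We would need a substantial difference in density or medium exhaustion between arms to move it convincingly. With matched cultures in 10% serum for only 48 hours, and no dependence of either gene on TBX2, that is unlikely.

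Then we harvest. Detached cells are washed away, some RNA stays behind in the TRIzol separation, and some protein is lost during lysis and transfer. These losses should be similar in both arms. GAPDH corrects for RNA input, and loading 40 μg per lane corrects for protein yield. GAPDH itself would have to shift by a whole cycle to fake a twofold change, which nothing here suggests, and that would appear as a matching shift in both transcripts without support from the blots.

We should therefore see fold changes of about 1.0 for p21 and p27, as both mRNA and protein, in CNE-1 and HONE-1, while TBX2 itself falls clearly. As a rough estimate, individual values may scatter between 0.8 and 1.25, somewhat more on blots, with no consistent direction.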